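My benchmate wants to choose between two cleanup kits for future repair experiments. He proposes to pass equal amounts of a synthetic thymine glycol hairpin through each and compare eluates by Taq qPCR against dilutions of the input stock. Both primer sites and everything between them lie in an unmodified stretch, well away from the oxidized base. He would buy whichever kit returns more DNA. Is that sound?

Yes, it is. Primer placement becomes a concern when qPCR must tell repaired from damaged hairpins. Taq copies through some thymine glycol, inflating apparent repair, and a primer overlapping the lesion to end one nucleotide beyond it reduces that background.

His amplicon never includes the lesion, and he wants total DNA recovered, so damaged molecules ought to count in full. He should run the ordinary qPCR, read concentrations from the dilution curve, multiply by elution volume and buy the kit with the higher yield.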